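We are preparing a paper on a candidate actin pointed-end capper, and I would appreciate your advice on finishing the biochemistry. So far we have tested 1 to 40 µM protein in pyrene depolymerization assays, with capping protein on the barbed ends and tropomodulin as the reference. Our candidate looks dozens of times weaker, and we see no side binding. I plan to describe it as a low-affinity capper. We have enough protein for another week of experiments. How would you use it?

Spend it first on an elongation titration that starts at low nanomolar concentrations. Your data show how well the candidate prevents subunit loss, but a capper can stop addition with a hundredth as much protein, or less. A gap that large would erase its apparent disadvantage against tropomodulin.

1. Prepare a threefold series from about 1 nM into the micromolar range for both proteins, plus controls containing neither. Extend it if the midpoint is not bracketed. Even your current lowest dose could saturate this assay.

2. Mix each dose with seeds containing 0.8 µM F-actin and 8 nM capping protein, and incubate. Start growth with 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer, and take the initial slope.

3. Keep depolymerization as a separate measurement. If you need to repeat it, assemble 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the test protein, dilute below the pointed-end critical concentration of about 0.6 µM, and fit one exponential.

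4. Within each assay, convert rates to fractions of the control, r. Fit r = 1 − A·c/(K + c) against concentration c to obtain the maximal inhibition A and midpoint K.

5. Check other explanations. Use single-filament microscopy to see that barbed ends grow normally and sedimentation velocity to look for monomer binding, although sequestration could not explain strong inhibition at tens of nanomolar. Test high doses for nucleation, which could hide inhibition by creating barbed ends.

6. Present both comparisons with tropomodulin, labeling the elongation K an apparent dissociation constant and the depolymerization K a half-maximal inhibitory concentration.

If only the elongation value is low, write that the candidate potently blocks pointed-end growth but protects weakly against subunit loss. It may instead prove weak in both, since the precedent is limited to one protein family in vitro. Leave any firm statement about affinity until you have measured binding directly.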